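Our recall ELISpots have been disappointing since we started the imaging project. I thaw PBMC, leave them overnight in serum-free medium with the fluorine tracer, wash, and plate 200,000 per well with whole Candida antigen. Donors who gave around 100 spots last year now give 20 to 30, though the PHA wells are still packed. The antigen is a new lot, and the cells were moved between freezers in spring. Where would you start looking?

I'd start with the overnight tracer step, which can cut measured CD14+ monocytes roughly tenfold despite good viability. They ingest the tracer and may stick, die or present antigen poorly, especially just after thawing and without serum. Whole Candida needs processing by these cells, whereas PHA wells can stay packed with few of them. They may also just lose surface CD14 and still work, so test function too.

One plate using two previously good donors should separate the causes:

1. To test the tracer, rest cells in serum-free medium with and without it. Count monocytes afterward by CD33 and HLA-DR as well as CD14, with a wide scatter gate, and inspect the emptied vessel. If only labeled cells respond poorly, try a lower dose or shorter labeling, polypropylene tubes and a cold EDTA harvest. Recount afterward, since losses can persist even on low-attachment plastic.
2. To test the rest itself, include cells handled exactly as last year. If both serum-free arms do worse, shorten the rest or add 5% human AB serum.
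3. To test the antigen, titrate the new lot on unlabeled cells, alongside the old lot if available. Candida preparations vary, so you may just need more.
4. Suspect the freezer move if everything remains weak, especially with poor thaw recovery. Compare fresh blood or vials stored elsewhere.

Include a CEF peptide pool, which needs little processing. Preserved peptide responses with weak Candida responses point toward antigen presentation.

If labeling cannot change, add back about 20,000 unlabeled autologous monocytes per well. Restored spots would give you both the explanation and a workaround.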